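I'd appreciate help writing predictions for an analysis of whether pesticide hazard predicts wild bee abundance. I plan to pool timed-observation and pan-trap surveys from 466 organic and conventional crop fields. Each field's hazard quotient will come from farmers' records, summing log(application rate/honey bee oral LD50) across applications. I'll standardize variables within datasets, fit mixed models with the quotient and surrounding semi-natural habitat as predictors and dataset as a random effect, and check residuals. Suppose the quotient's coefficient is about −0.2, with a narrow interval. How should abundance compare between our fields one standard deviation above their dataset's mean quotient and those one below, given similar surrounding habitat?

The two sets of fields are two standard deviations apart, so I multiply −0.2 by two and get −0.4 on the model's response scale. Before settling on that, I want to check what the sampling and scoring steps do besides their intended jobs.

Pan traps compete with flowers for bees, so they can undercount in flower-rich fields. Herbicides remove flowering weeds, which could make traps more attractive in sprayed fields. That would tend to weaken a negative slope, so it is unlikely to have created this one, and the timed observations provide a check. Losing weeds can also reduce real bee numbers, as can formulation ingredients absent from the LD50. Those effects bear on the cause of the association, but leave the predicted contrast intact.

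Taking logs before summing also does more than compress large values. Any ratio below one contributes a negative term, and changing units shifts each field's score in proportion to its number of applications, which standardizing won't undo. To invert the score's meaning, negative terms would have to dominate. With rates in grams per hectare and LD50s in micrograms per bee, most ratios are near or above one, so more frequent and more toxic spraying should score higher. I'd use and state those units. Your supposed coefficient describes the score as calculated in any case.

I would predict that, at similar habitat cover, fields one standard deviation above their dataset's mean quotient have wild bee abundance about 0.4 within-dataset standard deviations lower than fields one below. The interval for that contrast is the coefficient's interval multiplied by two. This is a modest average association, with plenty of overlap between individual fields. Because abundance is standardized, converting it to bee counts or a percentage requires each dataset's mean and spread.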